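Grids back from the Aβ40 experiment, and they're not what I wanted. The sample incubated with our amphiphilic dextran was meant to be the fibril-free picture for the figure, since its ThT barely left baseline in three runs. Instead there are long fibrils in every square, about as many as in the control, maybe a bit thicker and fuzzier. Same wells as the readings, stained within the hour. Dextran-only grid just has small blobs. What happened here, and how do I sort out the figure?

The Aβ40 most likely formed fibrils, and the dextran stopped ThT from reporting them. The thicker, fuzzier appearance suggests a polymer coat blocking dye binding, though stain alone can give that look. Alternatively, the dextran's hydrophobic domains may be trapping ThT. Your dextran-only grid argues against polymer fibres, and drying is unlikely to produce so many long fibrils.

The quickest test is to add dextran at the working concentration to finished control fibrils with ThT, alongside an equal buffer addition. A prompt drop confirms interference. If nothing happens, read again after a few hours, since coating may be slow or only happen during growth. To separate coating from dye trapping, pellet the treated fibrils, wash and add fresh ThT. Recovery suggests trapping or a loose coat, while continued darkness suggests a tight coat or altered fibrils.

Grids are poor at measuring amounts, so partial inhibition remains possible. Spin both endpoints at about 100,000 g for 30 to 60 minutes and quantify soluble peptide by HPLC or SDS-PAGE against the starting amount. Use low-binding tubes, because Aβ lost to plastic looks like aggregation.

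For the figure, show representative micrographs at matching magnification beside the ThT curves, spike test and soluble fraction. Drop the fibril-free claim and say that fibrils form despite suppressed ThT fluorescence. If you mention thickening, measure around 100 widths per condition across independent samples.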